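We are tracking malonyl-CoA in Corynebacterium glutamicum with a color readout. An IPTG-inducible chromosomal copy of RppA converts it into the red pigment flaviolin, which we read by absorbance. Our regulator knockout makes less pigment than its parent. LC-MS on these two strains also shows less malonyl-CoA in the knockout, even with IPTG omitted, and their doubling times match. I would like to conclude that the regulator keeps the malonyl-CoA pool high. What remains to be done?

You still need both genotypes without rppA. Your readout spends malonyl-CoA to make color, and omitting IPTG may leave some enzyme at work. If the genotypes compensate differently, even the direction of the difference can change. LC-MS would faithfully measure that altered pool, and growth could stay normal.

1. Grow parent and knockout in three states: cassette induced, cassette uninduced and cassette absent. Keep medium, harvest and quenching identical.
2. Quantify malonyl-CoA per biomass by LC-MS in independent cultures of all six groups.
3. Find the knockout-to-parent ratio, R, in each state. Base your claim about the regulator on the cassette-free ratio, ideally confirmed by a second assay.
4. Put a confidence interval on log(R with cassette) − log(R without). If it excludes zero, the phenotype depends on the cassette.
5. Probe uninduced cells for tagged RppA.

The evidence for reversal is narrow and concerns heme, so your result may survive this test. Until then, describe the shortage as a property of cells carrying RppA.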